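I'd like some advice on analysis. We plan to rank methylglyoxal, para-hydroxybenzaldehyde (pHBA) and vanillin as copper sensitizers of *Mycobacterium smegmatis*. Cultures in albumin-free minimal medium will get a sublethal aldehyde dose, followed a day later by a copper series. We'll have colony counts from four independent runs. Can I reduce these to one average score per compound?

Copper being mopped up by albumin is the familiar worry, but your medium has none. What your averages would conceal is that three different chemicals are all assessed at one interval. Scores obtained at a fixed setting mix each candidate's ability with how well that setting fits it. In molecular simulations, a single charge-scaling factor can create a false preference for magnesium over calcium, probably because the ions retain different shares of their charge on binding.

Your one-day gap could similarly send a good sensitizer to the bottom. In *M. tuberculosis*, methylglyoxal enhances killing when added with copper but protects when added beforehand, whereas pHBA enhances it when added 24 hours earlier and appears protective when simultaneous. For your species, and for vanillin, this is only a suspicion.

To settle it, run both schedules side by side, each with time-matched controls, plating from undiluted to 10⁻⁶. At each copper dose, calculate I = log10(combination/aldehyde only) − log10(copper only/untreated). Negative means sensitization, and positive means protection. Check that the sign repeats across runs, and report each schedule separately, since pooling could cancel opposite effects.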